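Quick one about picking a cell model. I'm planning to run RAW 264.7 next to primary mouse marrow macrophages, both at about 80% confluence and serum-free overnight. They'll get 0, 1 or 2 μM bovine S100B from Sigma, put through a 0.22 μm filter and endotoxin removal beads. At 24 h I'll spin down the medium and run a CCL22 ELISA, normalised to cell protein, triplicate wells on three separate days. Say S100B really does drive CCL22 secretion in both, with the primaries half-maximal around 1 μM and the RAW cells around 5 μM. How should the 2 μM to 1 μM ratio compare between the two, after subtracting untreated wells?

Let's start with a simple saturating curve, where the response above untreated is Emax × C/(EC50 + C). For the primaries, we get 1/2 of maximum at 1 μM and 2/3 at 2 μM, a ratio of 1.33. For RAW cells, we get 1/6 and 2/7, a ratio of 1.71. Each cell type's maximum cancels, so differences in secretory capacity don't matter.

Could leftover endotoxin distort this? It rises with the protein dose, and macrophages are sensitive to it. However, it would need to supply a sizeable share of the response after bead treatment, in serum-free medium with little LPS-binding protein. That is unlikely, and we are taking S100B as the real driver. Any protein lost on the filter or beads shifts both ratios towards 2 without reversing their order.

We have also assumed a Hill slope of 1. With a slope of 2, we would get about 1.6 and 3.6, so the numbers move but the order holds.

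We should therefore expect the larger ratio in RAW cells, roughly 1.7 against 1.3. The primaries are already approaching saturation, while the RAW cells are still on the nearly linear part of their curve.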